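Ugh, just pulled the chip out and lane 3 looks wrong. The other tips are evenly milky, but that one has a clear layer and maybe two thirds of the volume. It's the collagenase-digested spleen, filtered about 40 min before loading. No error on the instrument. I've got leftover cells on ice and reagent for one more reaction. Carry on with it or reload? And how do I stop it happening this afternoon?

Reload. Low volume with a clear layer most likely means a clog, which often triggers no error, and you can expect poor recovery from that lane. Get the good lanes into RT now. Photograph the tips and chip first, since 10x may replace the reagents, and run lane 3 through RT in its own tube as a backup.

Before spending the last reaction, look at the leftover cells. Digested spleen readily reclumps in 40 minutes as dying cells release DNA. Wash in cold PBS with 0.04% BSA at 300 g for 5 minutes, pass through a 30 to 40 µm strainer and recount. If they're single and above roughly 80% viable, load a fresh chip immediately, filling unused wells as your kit's guide specifies. If they're still clumpy or mostly dying, clean them up first, or rely on the original lane and judge it by its cDNA trace.

This afternoon, include DNase I at about 0.1 mg/mL in the digest, lyse the red cells and wash twice so that no DNase reaches the RT. Remove dead cells if viability is low, aim for 700 to 1,200 cells/µL, and filter within five minutes of loading. A pipette tip strainer loses very little volume.

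If a clean suspension fails too, suspect bubbles, loading order or gel beads that weren't fully thawed and vortexed.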